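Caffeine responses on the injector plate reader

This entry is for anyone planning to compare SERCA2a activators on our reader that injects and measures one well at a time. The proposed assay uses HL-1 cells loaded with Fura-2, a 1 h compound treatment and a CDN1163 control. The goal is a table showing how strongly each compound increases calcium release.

The usual shortcut is to read each well just long enough to catch its peak and quote the result as a percentage of the positive control. That hides any change in the signal's duration. With Calcium 6 and a 2 h incubation, CDN1163 boosts the HL-1 peak but also takes half-decay from a few seconds to almost a minute as its concentration increases. The same slowing is unconfirmed with Fura-2 at 1 h, so start as follows.

1. Set up 0.1% DMSO and 1, 4, 12 and 50 µM CDN1163 on one plate. The known slowing develops gradually with dose, so one concentration cannot speak for the others.

2. Stagger compound additions to match the reading order. Otherwise, later wells will have much longer exposures.

3. At 37 °C, collect the 340/380 ratio every 2 s, for 10 s before and 3 min after injecting caffeine to 10 mM. This leaves time for a slow signal to pass its halfway point.

4. Calculate (peak ratio − baseline ratio) ÷ the mean of that difference in DMSO wells. This keeps candidate scores independent of how CDN1163 behaves.

5. Time the fall from the peak to half the rise at every dose of every compound. Equal peaks can belong to signals of very different lengths.

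6. Allow CDN1163 to represent a clean 100% only where that time is close to the DMSO value. If it is longer, try a weaker dose that still raises the peak, and time it again, because dilution may not separate the two effects.

7. Fill in the table with vehicle-normalized amplitude and half-decay. A lingering signal is not proof of an off-target effect, so send both fast and slow hits for NADH-coupled ATPase testing on cardiac microsomes.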